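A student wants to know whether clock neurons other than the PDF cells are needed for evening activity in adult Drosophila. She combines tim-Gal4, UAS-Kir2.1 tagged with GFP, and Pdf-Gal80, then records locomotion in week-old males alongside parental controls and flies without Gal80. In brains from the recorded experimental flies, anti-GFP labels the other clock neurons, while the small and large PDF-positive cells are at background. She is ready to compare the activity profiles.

Data like these arise by subtraction. Gal4 turns on a silencing channel throughout a broad population, and Gal80 blocks Gal4 in one subset, so the behavior reflects silencing of the remainder.

The subtraction fails when some cells make too little Gal80 for the Gal4 they contain. This can happen even when the Gal80 promoter comes from the gene that defines those cells. CCAP-Gal80, for instance, leaves MIP-Gal4 partly active in the CCAP neurons of abdominal neuromeres 1–4, where lines built from the co-expressed bursicon genes suppress it better. The warning sign is a cell that should be spared but stains for both its peptide and the reporter.

Here, both groups of PDF cells lack GFP. That observation comes from the actual driver, at the age scored, with the tag on the channel itself, and the intended targets remain labeled. There is no reason to seek another Gal80 line.

The student should keep Pdf-Gal80, calculate each fly's rise in activity before lights-off, and compare genotypes as planned. A deficit relative to both parental controls can be attributed to the PDF-negative part of the driver's pattern.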